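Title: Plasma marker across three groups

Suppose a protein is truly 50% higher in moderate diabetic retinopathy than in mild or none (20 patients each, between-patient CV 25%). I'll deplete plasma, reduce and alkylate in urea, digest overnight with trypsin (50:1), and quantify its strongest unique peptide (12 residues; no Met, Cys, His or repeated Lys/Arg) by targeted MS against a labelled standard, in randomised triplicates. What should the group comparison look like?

You should see a peptide-to-standard ratio about 1.5 times higher in the moderate group, with the mild and no-retinopathy groups close together. With a 25% CV and 20 patients per group, the standard error of each pairwise ratio is roughly 8%. The true difference is therefore about five standard errors, with a 95% confidence interval of roughly 1.3–1.75. Average the triplicates so that each patient counts once.

Could one peptide misrepresent the protein? To change this comparison, its yield or signal would have to differ substantially between groups. Incomplete digestion shared by all samples cancels in the fold change, and randomisation spreads preparation differences across groups. Your sequence avoids the main oxidation, alkylation and missed-cleavage problems, while the labelled standard corrects for ion suppression and provides a retention time and fragment pattern against which to recognise interference. Glycation could block a cleavage site in diabetic plasma, but it typically affects only a small fraction of any given lysine, far too little to erase a 50% difference. Even an added 10% technical CV would raise the total only to about 27%.

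The straightforward expectation holds. The moderate group should be about 50% higher than both others and clearly significant, typically at p < 0.001, with some overlap between individual patients and no real difference between mild and none.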